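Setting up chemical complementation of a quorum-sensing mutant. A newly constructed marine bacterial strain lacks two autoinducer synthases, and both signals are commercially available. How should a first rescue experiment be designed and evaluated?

Grow the double mutant with no signal, each signal alone and both together, and compare all four with the parent. This tests rescue and shows what each signal contributes.

- Choose one quantitative readout that clearly separates mutant from parent, such as luminescence, protease activity or a target transcript.
- Start with 1 µM for an acyl-homoserine lactone (AHL) or 10 µM for AI-2, supplied as DPD. Use the parent's measured concentrations if known, and buy the natural isomer where possible.
- Keep solvent equal throughout, ideally at 0.1% or less. Evaporate ethyl acetate stocks in glass before adding medium.
- Buffer the medium near pH 7, for example with 50 mM MOPS, because AHLs hydrolyse at seawater pH.
- Dilute overnight cultures about 1:1,000, add the signals immediately and grow at the usual temperature. Use three independent cultures and include medium blanks.
- Follow OD600 and the readout into early stationary phase, hourly if practical.

Compare cultures at matched density, and express rescue as the percentage of the gap between untreated mutant and parent that each treatment closes. A reproducible return to roughly the parent's level with normal growth is a successful rescue. A response only to the pair means both signals are required, partial responses suggest each contributes, and full rescue by either suggests redundancy at that dose. Early induction is expected because the signals no longer have to accumulate. Follow up with tenfold titrations from 1 nM to 10 µM, holding the other signal constant, since high doses can activate the wrong receptor.

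If rescue is poor, try 10 to 20% cell-free fluid from the parent, with mutant fluid as the control. Rescue by parent fluid alone points to the identity, dose or stability of the purchased signals, so try fresh stocks and a second addition during growth. If neither works, sequence the mutant for polar or secondary mutations and restore the synthase genes on a plasmid.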